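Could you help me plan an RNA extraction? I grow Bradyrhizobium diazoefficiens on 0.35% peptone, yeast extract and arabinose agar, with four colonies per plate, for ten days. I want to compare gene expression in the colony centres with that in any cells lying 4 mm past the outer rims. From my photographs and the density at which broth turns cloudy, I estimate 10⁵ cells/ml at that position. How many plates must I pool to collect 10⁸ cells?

Estimates like yours come from assigning the rim a broth visibility threshold and assuming a steep exponential decline. However, hazy agar hides cells, and swimmers apparently run ahead, so yours may be 100-fold low. Expect around 10⁷ CFU/ml at 4 mm, and 10⁸ between colonies. You would then need about 10 ml of agar instead of a litre, before extraction losses. These are rough, single-strain figures, so first disperse a sample and plate 10⁻² to 10⁻⁶ dilutions. Divide 10⁸ by the measured CFU/ml, then by the millilitres collectable per plate.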